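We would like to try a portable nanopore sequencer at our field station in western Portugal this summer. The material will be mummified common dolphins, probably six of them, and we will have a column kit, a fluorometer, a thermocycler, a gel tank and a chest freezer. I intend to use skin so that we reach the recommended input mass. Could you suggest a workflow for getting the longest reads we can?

Your reads can be no longer than the molecules you load, so plan around length first. Skin will give you more DNA and cleaner extracts, but in these carcasses frozen muscle gives less broken DNA, possibly in part because it needs gentler processing.

1. Fill a bag with muscle from below and behind each dorsal fin and put it in the freezer at −20 °C. Take extra, since extracts can be very dilute. Save skin in 96% ethanol.
2. Labs do not all get the same result, so test three animals first. Split both tissues between freezer and ethanol, digest for the same time, and run a gel and a long cetacean-specific PCR. The PCR matters because long DNA on a gel could be microbial.
3. Use frozen muscle unless something else amplifies better.
4. Put every candidate extract on a gel, because the fluorometer cannot predict its length.

Do not count on meeting long-read specifications even with muscle. Order flow cells only after seeing the gels, and reserve degraded-input short-read sequencing as your fallback.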